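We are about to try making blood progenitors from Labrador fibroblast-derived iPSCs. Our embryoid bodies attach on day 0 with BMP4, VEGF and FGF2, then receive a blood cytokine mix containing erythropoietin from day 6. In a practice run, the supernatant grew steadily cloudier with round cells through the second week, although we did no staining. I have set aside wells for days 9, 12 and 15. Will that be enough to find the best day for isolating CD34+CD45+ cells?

CD34+CD45+ cells in this kind of canine culture are short-lived, showing most clearly on days 6–7 and sometimes vanishing by day 9. All three of your samples could therefore miss them. The later cloudiness mainly reflects erythroid accumulation, and persistent CD45 staining would not mean that double positives remain.

Reassign your wells to days 5, 6, 7, 8 and 9. Progenitors are already emerging when you add the cytokines, so there is no need to wait for them to act. Each day, stain the supernatant and the gently dissociated attached layer separately. Calculate yield as viable cells per well times the double-positive fraction. This check matters because the timing is known from only one protocol and apparently one line.

Provisionally book the sort for day 7, about a day after round cells appear. Save floating cells when feeding on day 6, pool both fractions unless your counts say otherwise, and collect live, single, double-positive cells. Score methylcellulose colonies 14 days later, and report the cells as primitive-like progenitors.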